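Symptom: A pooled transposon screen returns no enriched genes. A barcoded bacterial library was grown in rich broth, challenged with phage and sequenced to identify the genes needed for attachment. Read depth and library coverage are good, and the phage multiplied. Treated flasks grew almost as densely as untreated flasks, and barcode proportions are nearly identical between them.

The usual response is deeper sequencing, which cannot supply missing selection. If this broth leaves little receptor exposed, sensitive cells survive and receptor mutants gain little advantage.

Grow the parent with and without phage in several media, including a minimal one. Pick one with visible clearing and a small ratio of infected to uninfected growth-curve area. Preculture the library, repeat the challenge and validate hits in that same medium.

Evidence is limited and laboratories disagree, so check that the parent clears and individual hits survive before trusting the new ranking.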